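**Two pesticide oxons read low in GC–MS/MS despite an analyte protectant**

In GC–MS/MS of a herbal extract, paraoxon-methyl and fenchlorphos oxon read about half their true level against solvent standards when extract and standards contain the analyte protectant gulonolactone. Analysts usually expect matrix to enhance oxon signals and a protectant to even out the difference, so uncorrected results seem conservative. Here they could let a noncompliant lot pass. Precision, retention times and ion ratios remain acceptable.

The loss also appears in extract spiked after cleanup. Without protectant, both oxons give acceptable apparent recoveries, so the protectant itself, combined with the matrix, is a possible cause. Breakdown in the vial or hot inlet, independent of the protectant, is another.

If you quantify these oxons in herbal extracts against solvent standards, spike finished blank extract and solvent at the residue limit, with your usual protectant in both. After your usual standing time, inject them alternately in triplicate, subtracting any unspiked extract signal. Below 70% of the solvent response, stop using solvent calibration for that analyte. At 70–120%, with relative standard deviation at most 20%, keep it only if pre-extraction spikes meet the same criteria against fresh standards. Investigate other results. This detects bias without identifying its cause.

For an analyte that reads low, first try matrix-matched calibration, meaning standards prepared in blank extract, or standard addition. Give standards and samples the same standing time. Neither remedy is established for this loss, and matrix-matched linearity can fail near a tenth of the limit. Verify your choice with independent pre-extraction spikes across your reporting range, using the same criteria. Injection without protectant is another option to test, but revalidate every analyte, because others may depend on the protectant.

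The effect is established in Daikenchuto, a ginseng, ginger and Japanese pepper preparation, with C18 and aminopropyl cleanup and 0.1% gulonolactone. Under these conditions, profenofos also reads about 30% low. Solvent calibration works there for malaoxon, paraoxon-ethyl and fenthion oxon, and for the parents parathion-methyl and fenchlorphos. However, a limit on the sum of parent and oxon still needs a valid oxon result. Other herbs, cleanups and protectants need the check too. After primary secondary amine (PSA) cleanup, both affected oxons show similarly low recovery even without protectant.

Keep solvent calibration for analytes that pass. For those that fail, requantify with a verified method before releasing a lot.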